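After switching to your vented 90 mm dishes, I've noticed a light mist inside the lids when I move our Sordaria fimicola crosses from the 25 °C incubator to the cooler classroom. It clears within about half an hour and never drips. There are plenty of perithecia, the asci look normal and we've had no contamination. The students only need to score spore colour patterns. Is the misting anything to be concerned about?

No, the misting is harmless. The lid cools faster than the agar when you move the dishes, so moisture from the warm air inside condenses on it, then clears as the temperatures even out. With plenty of perithecia, normal asci and no contamination, your crosses are doing well, and the spore colour patterns will be unaffected.

If you would like clear lids at the start of the lesson, bring the plates out 30 to 45 minutes early. Otherwise, carry on as you are.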